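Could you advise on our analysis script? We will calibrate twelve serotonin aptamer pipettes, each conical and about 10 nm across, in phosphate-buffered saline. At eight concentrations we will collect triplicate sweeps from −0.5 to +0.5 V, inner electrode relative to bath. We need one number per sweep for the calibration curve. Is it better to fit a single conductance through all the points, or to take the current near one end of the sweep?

A single fit pools two regimes of a nonlinear device as though they carried the same information. That is risky where one event has a pair of consequences. They may accumulate in one regime and neutralise each other in the next, and pooling then dilutes the informative data with the uninformative.

Your pipettes will pass about three times more current at negative bias. Serotonin swells the coating, lowering its charge density and so bringing the two branches closer together. Swelling probably also eases ion passage, lifting both. On the high branch, the loss and gain roughly balance. Because that branch supplies about three quarters of the total current span, a fitted slope could show only around a quarter of the available fractional response. You would judge the sensors less sensitive than they are, and might lose the lowest standards in drift.

Take one end, and make it the low-current end, where both effects of expansion increase the current. Have the script verify that this is the positive side for each pipette. Average the triplicate readings near +0.5 V, subtract that pipette's blank current at the same voltage, and divide by the blank. Retain the full sweeps to check that log10(|I(+V)|/|I(−V)|) moves from roughly −0.5 towards zero, but build the calibration from the fractional rise at +0.5 V.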